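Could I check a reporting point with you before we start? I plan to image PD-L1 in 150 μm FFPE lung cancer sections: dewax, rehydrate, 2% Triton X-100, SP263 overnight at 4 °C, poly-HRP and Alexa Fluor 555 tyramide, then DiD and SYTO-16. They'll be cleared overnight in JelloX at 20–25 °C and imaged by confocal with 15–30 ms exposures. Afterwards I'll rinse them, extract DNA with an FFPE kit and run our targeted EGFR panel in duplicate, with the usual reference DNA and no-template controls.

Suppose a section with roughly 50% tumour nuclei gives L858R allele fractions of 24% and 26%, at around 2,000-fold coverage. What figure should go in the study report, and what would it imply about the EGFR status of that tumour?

What catches my eye is that the DNA comes from tissue that has already been through peroxide, tyramide radicals, clearing and laser light, on top of formalin. Could that damage create or distort the call? Formalin mainly produces C>T artefacts and oxidation mainly G>T, usually at low allele fractions, whereas L858R is c.2573T>G. The treatments are also mild, and any loss of template should affect mutant and wild-type alleles alike. If very few molecules had survived, I'd expect the duplicates to scatter, but 24% and 26% agree about as well as read sampling allows, given a standard error of roughly one percentage point at that depth.

So I'd report EGFR L858R at a mean allele fraction of 25%, giving both replicates, the roughly 2,000-fold coverage and the 50% tumour content. That is what you'd expect from a heterozygous mutation in essentially all the tumour cells, assuming about two copies of the locus. The tumour is EGFR-mutant, with an activating mutation associated with sensitivity to EGFR tyrosine kinase inhibitors.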